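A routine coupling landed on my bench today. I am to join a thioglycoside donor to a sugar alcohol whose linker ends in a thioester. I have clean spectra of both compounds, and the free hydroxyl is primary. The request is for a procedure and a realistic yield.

Ordinarily I would mix both partners and add promoter, but here that could leave almost no product, probably because a reagent that activates donor sulfur also attacks the thioester. Both NIS/TfOH and p-toluenesulfenyl chloride/AgOTf carry this risk. I need the donor to exhaust the promoter first.

I will dry the donor alone over activated 4 Å sieves in dichloromethane (0.1 M, 30 minutes), then cool to −78 °C. Next come 3 equivalents of AgOTf in 1:1 ether/dichloromethane and, after five minutes, strictly 1.0 equivalent of sulfenyl chloride. Only when the color has faded and TLC shows no donor will I slowly introduce 0.9 equivalent of acceptor. I will warm to −20 °C over an hour, quench with diisopropylethylamine once the acceptor disappears, and filter.

About 70% is attainable, but precedent is slim, so I will quote 50% pending a small trial, checked by mass and NMR for intact thioester. Should the activated donor prove too fragile, I can install the sulfur later.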